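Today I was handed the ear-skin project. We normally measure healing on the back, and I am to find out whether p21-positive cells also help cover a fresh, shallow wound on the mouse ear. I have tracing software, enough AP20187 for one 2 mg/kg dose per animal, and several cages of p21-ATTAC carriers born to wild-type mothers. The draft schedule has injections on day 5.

Those mothers make my carriers heterozygous. One copy probably gives too little caspase at this dose, so unchanged healing would tell me little. I'll intercross them, identify the homozygous quarter by inserted-versus-empty-locus PCR, and use those for drug and vehicle.

Stored mRNA can supply p21 about 90 minutes after injury, so I'll inject just before wounding and compare areas, relative to baseline, over days 1–3.

Reports conflict, and ears may differ. I'll check depletion in both genotypes by staining for p21 protein at 24 hours, counting dermis and epidermis separately.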